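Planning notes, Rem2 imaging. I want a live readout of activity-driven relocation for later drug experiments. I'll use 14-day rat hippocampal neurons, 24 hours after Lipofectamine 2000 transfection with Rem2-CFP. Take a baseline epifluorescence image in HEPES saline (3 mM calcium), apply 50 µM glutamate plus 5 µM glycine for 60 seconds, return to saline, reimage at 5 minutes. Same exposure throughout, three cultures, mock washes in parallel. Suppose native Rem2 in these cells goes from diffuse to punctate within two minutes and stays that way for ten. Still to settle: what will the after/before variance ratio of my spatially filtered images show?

Gathering diffuse fluorescence into spots creates bright peaks and dimmer gaps, which raises variance after filtering at the scale of puncta. The five-minute image falls within the punctate period. Could CFP itself cluster? Glutamate acidifies neurons and may dim it a little, but CFP is soluble, at most weakly dimerising, and has no reason to form puncta after a one-minute stimulus. Native Rem2 already clusters here, so the fusion should be following its partner. Modest dimming or bleaching would lower variance, and normalising each image to its mean intensity handles that. The after/before ratio should rise clearly above 1 with glutamate and glycine, while mock washes stay near 1.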